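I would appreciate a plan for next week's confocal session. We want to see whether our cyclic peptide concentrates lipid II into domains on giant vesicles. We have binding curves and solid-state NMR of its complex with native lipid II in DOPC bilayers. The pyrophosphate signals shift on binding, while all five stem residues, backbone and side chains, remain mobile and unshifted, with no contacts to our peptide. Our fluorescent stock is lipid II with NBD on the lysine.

Go ahead with your stock. A lysine dye can mask clustering when a ligand engages the pentapeptide, and neither a micelle model nor one mobile side chain would rule that out. Your spectra come from bilayers and show that the entire stem, including its backbone, is free. You therefore have no reason to synthesise a tail-labelled probe.

On the day, electroform vesicles from DOPC and about 0.4 mol% NBD-lipid II in 300 mM sucrose. Block the slides with BSA and set out a dilution series of your peptide in 300 mM glucose, including a blank. Add the vesicles, allow them to sink and image with the 488 nm line at fixed settings. Count a domain as peptide-induced only if comparable features are missing from the blank.

Report any such domains as lipid II clustering. Showing that the peptide oligomerises, or that this kills cells, takes separate evidence. If you want to relate the images to bacteria, also run 1:1 DOPC/DOPG vesicles with and without 1 mM calcium, and see whether domains first appear near the minimum inhibitory concentration.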